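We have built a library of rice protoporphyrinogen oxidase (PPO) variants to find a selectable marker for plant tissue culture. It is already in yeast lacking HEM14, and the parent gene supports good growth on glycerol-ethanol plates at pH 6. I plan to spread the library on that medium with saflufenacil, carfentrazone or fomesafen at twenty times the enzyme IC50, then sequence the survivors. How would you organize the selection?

Hold the library back until you can suppress the parent strain. Yeast may require hundreds of times the enzyme IC50, so your proposed plates could give you a lawn of ordinary clones. Your medium also suits carfentrazone better than saflufenacil, which is more active under acidic conditions.

Pour agar at both pH 3 and pH 6, acidifying after it has been autoclaved and cooled. Center a twofold series on 500 µM for saflufenacil and 100 µM for carfentrazone, using 100 mM DMSO stocks and watching for crystals. Expect the former to work at pH 3 and the latter at pH 6, although neither setting is a proven optimum.

Spread the parent at the density you will use for selection, and adopt whichever combination nearly clears the plate for each herbicide. On controls with matching pH and DMSO, the parent must grow and empty vector must not. Then select, and retest hits against the parent in about four biological replicates.

Fomesafen can spare yeast at either pH despite being a strong inhibitor. If the parent survives it, skip that sequencing and use enzyme or plant assays.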